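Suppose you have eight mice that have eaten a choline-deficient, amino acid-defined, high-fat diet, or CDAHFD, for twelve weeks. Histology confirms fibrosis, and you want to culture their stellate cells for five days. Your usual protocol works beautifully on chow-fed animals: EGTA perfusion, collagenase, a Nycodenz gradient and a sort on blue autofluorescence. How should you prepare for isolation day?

Assume that the liver already contains bacteria. They probably come from the gut, so filtered solutions and careful hands can still leave every culture contaminated. Put 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin in every buffer after the EGTA: digestion, wash, gradient, staining and sorting. Keep antibiotics in the medium too, since some bacteria may survive.

The evidence is limited, so pilot one mouse beside an identically treated chow control and a buffer-only well, and look daily. Growth in the diet preparation alone implicates the tissue.

Digest harder as well, with 375 U/mL collagenase I and 2 U/mL dispase, and wash in PBS before the gradient.

Now, you have learned that stellate cells lose their droplets in fibrosis. Here, expect about a third of gradient cells to be enlarged, fragile and full of droplets that glow green under 488 nm light. Your blue gate may mix them with quiescent cells, so add a green gate set against chow. They appear stellate, but co-stain for desmin, CD45 and F4/80 to check for macrophages.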